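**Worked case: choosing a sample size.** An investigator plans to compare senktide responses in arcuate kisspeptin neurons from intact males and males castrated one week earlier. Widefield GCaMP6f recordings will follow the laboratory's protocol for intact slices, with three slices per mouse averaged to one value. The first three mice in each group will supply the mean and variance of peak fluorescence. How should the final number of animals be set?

Pseudoreplication, the familiar danger, is avoided by using one value per mouse. Less obviously, the estimates will come from a measuring range established in only one population. Where treatment raises the resting signal, responses can pile up at the upper limit, and unequal values are recorded as nearly identical.

Here the castrated peaks would appear both lower and more consistent than they are. A power calculation would inherit a distorted difference and too small a variance, and adding animals would repair neither.

Castration can make these neurons severalfold brighter at rest without an evident increase in indicator protein, so illumination must be settled before sample size. The investigator should first challenge slices from both groups with the strongest senktide dose. If they need different light levels, exposure and gain stay fixed, and delivered power is measured. Fluorescence can then be put on an approximately common scale as (fluorescence − camera offset)/(power × exposure). Only means and variances obtained at nonsaturating settings should enter the calculation.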